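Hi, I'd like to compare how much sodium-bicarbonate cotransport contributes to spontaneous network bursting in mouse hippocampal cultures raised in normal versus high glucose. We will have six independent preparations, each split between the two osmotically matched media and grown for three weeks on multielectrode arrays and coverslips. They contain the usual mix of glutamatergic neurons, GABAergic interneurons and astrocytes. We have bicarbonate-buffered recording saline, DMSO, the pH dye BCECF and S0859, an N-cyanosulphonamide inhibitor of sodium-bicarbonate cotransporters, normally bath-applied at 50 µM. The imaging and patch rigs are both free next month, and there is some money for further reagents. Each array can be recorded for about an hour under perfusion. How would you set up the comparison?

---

The simple design is baseline, S0859 and washout on each array, comparing the change in bursting between media. I need to decide whether that difference would really measure bicarbonate transport.

Osmolarity is already matched, and splitting each preparation handles variation between dissections. Solvent and drift are covered by ordinary DMSO runs on sister arrays. None of these undermines the design.

Selectivity might. I know, as a property of this compound, that S0859 also inhibits monocarboxylate transporters at around the working concentration. Three weeks in high glucose could change lactate production and neuronal reliance on it, so the off-target effect could differ between precisely the groups being compared. BCECF alone would not expose this, because lactate travels with a proton and blocking it also shifts pH.

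Could bicarbonate-free saline separate the actions? It changes buffering and the GABA-A reversal potential, which would alter bursting by themselves. A monocarboxylate inhibitor is closer, but AR-C155858 spares astrocytic MCT4. It would also leave open any direct action of S0859 on synaptic receptors or channels, a plausible risk for a lipophilic drug at 50 µM. Patching could reveal some such actions, but could not exclude them all.

Removing the intended target tests all these alternatives together. Knockdown risks compensation, but a drug effect that persists undiminished after transport has gone cannot be credited to that transport. I am fairly sure this is the best use of the money.

I would therefore divide each medium group between control virus and knockdown of the main candidates, NBCe1, NBCn1 and the related sodium-coupled carriers NBCn2 and NDCBE, introduced during the last ten days. On sister coverslips, BCECF recovery from an acid load, with sodium-proton exchange blocked, would establish how much transport was lost. Every array would get fifteen minutes of baseline, twenty of drug or DMSO and twenty of washout in identical bicarbonate saline. With burst rate as the outcome and the six preparations as paired replicates, I would compare between media only the part of the S0859 response that knockdown removes.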